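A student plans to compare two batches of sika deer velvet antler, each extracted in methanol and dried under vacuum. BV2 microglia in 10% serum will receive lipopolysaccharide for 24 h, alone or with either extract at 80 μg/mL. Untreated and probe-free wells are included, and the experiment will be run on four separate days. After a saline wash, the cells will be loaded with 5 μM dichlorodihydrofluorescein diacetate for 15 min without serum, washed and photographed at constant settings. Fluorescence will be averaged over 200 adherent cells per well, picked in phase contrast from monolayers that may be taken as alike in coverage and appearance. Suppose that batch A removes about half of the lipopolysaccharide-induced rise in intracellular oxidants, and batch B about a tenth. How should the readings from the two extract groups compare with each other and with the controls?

Picture a BV2 cell going through this. It spends 24 hours with lipopolysaccharide, building up inducible nitric oxide synthase and raising its oxidant output, with or without extract acting on it. If the extract were killing it, it would lose esterase activity and leak dye, looking dim for the wrong reason. To mimic batch A's effect, though, a substantial share of the measured cells would have to be dying, which should show as rounding, shrinkage or gaps. You are choosing adherent cells in phase contrast from monolayers that look alike, and averaging per cell, so death is an unlikely explanation.

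Next the cell is rinsed and spends 15 minutes without serum, taking up the probe and cleaving its acetates. Could it leave the state you want to measure? Its activation rests on enzymes accumulated over many hours, which will not disappear in minutes, and the brief serum withdrawal is shared by every group. A purely reversible scavenger could partly wash out, but changes in enzyme expression and antioxidant defences should persist. The wash also removes free extract that might otherwise react with the probe in the medium.

The readings should therefore follow the oxidant levels: lipopolysaccharide alone brightest, batch B slightly lower, batch A clearly lower, and untreated cells dimmest. After subtracting probe-free background, set untreated to 0 and lipopolysaccharide alone to 100, and expect roughly 50 for A and 90 for B. Batch B may be hard to distinguish from lipopolysaccharide alone across four days, whereas A should stand apart from both.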